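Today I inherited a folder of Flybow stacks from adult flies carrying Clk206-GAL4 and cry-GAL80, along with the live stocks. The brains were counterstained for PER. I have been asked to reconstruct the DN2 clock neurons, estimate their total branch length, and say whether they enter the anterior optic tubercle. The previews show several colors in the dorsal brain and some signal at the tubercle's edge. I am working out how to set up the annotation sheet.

A cell can express cry and still escape cry-GAL80. In this genotype s-LNvs and DN1as stay labeled, so summing all fibers would inflate my DN2 length. Flybow does not guarantee an isolated DN2 either.

My sheet therefore gets a row for every Clk206 cell type, deleted only when I see those cells lacking reporter. I will identify somata brain by brain from PER and position, since weak CRY would not rule out a DN2.

First I will mark the s-LNv tract from the accessory medulla, checking it with anti-PDF in fresh brains. Then come the DN1a branches around the calyx and in the posterior lateral horn, whether or not their descending fiber shows. Leftover branches become tentative DN2s. Tangles stay unassigned, including the anterior loop if DN1ps or large DN3s are labeled too.

The tubercle question needs an independent, cleaner driver, because mixed labeling can suggest entry where DN2 fibers stop short. I will cross a specific split-GAL4 to 20xUAS-6xGFP and check its somata before measuring endpoints.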